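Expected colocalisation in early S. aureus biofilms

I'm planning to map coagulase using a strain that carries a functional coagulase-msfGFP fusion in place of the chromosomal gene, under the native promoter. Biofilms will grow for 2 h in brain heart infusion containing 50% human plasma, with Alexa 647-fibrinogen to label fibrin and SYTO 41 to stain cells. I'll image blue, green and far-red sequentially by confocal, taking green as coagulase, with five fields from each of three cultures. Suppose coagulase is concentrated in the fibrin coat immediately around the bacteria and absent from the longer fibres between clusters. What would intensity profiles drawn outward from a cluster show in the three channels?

SYTO 41 marks bacterial nucleic acids, Alexa 647 becomes concentrated wherever fibrinogen is built into fibrin, and msfGFP follows coagulase. Sequential scanning keeps these signals largely separate.

Plasma, broth and cells also give some green autofluorescence, but to confuse your profiles it would have to form a bright shell specifically at the coat. The medium adds a fairly even baseline, the weak cellular signal follows the blue, and fibrin itself emits little under 488 nm excitation. None of these should mimic a concentrated coagulase layer.

Moving outward, blue will be high over the cluster and fall sharply at its edge. Green and far-red will peak together at or just beyond that edge, with some signal between cells inside the cluster. Optical blur of roughly 0.2–0.3 μm will make them partly overlap the blue. Beyond the coat, green will drop to baseline, whereas far-red will stay raised along a fibre or spike wherever the line crosses one. The background-subtracted green-to-far-red ratio will therefore be high in the coat and near zero on the connecting fibres.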